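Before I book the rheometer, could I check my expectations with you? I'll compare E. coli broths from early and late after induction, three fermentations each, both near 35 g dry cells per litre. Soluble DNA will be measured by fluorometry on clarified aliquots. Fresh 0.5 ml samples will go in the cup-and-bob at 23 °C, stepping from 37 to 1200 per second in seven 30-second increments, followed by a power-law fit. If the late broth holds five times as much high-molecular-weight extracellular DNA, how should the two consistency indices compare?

The late broth should have the higher consistency index, probably with a lower flow index too, though I wouldn't expect the ratio to be five just because the DNA ratio is.

With both near 35 g per litre, the cells should contribute broadly similar viscosity, leaving DNA as the main difference. Long chains occupy a lot of volume and thicken the liquid, especially once they overlap. They also align under flow, which gives stronger shear thinning. The size of the increase depends on absolute concentration and chain length: dilute DNA adds modestly to the background from water and cells, whereas entangled DNA raises viscosity steeply.

Could the measurement break the DNA enough to erase that difference? I doubt it. The sweep lasts only three and a half minutes, the stresses are modest, and you measure the low rates first, before any damage at the top end.

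So I'd book it. Expect the curves to be furthest apart near 37 per second and to draw closer towards 1200.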